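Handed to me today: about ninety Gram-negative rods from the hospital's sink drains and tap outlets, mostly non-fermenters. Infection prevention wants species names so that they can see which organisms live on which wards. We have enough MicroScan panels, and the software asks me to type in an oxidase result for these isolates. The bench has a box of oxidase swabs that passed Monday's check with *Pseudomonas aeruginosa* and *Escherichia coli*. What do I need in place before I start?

Drains will probably yield *Stenotrophomonas maltophilia*, whose oxidase reading can vary between products. My entry goes into the biotype code, so one positive could rename an isolate with every well correct. Monday's controls are too clear-cut to warn me.

So I need another manufacturer's product first. I'll try both on the controls and at least ten confirmed *S. maltophilia* from our freezer, since one strain could miss the problem. Each pair of tests gets the same overnight blood agar culture, with each product read at its own specified time. Whichever reads these isolates negative while detecting *P. aeruginosa* will settle disagreements. I'll save any discordant isolate for checking new lots.

If the swabs give unexpected positives and I must still use them, I'll confirm every positive with the other product and log both readings. Another swab would only repeat the bias. Where an entry changes, I'll recalculate with the original wells. Positives on both products stay, because some strains really are positive.

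The evidence here is thin, so I'll count our own disagreements.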